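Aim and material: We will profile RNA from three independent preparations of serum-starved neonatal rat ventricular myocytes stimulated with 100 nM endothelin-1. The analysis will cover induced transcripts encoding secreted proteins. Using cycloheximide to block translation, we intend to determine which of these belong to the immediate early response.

The obvious analysis compares induction with and without drug at 2 h. However, in these cells some transcripts inhibited by 20–80% at 1 h show no clear difference by then. We will therefore compare untreated, endothelin-only, cycloheximide-only and combined cultures at both times, adding 20 μM drug 10 minutes before stimulation. Transcripts induced over twice as strongly by drug alone as by endothelin-1 will count as immediate early. All others will receive that label only if inhibition stays below 20% from first rise onward.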